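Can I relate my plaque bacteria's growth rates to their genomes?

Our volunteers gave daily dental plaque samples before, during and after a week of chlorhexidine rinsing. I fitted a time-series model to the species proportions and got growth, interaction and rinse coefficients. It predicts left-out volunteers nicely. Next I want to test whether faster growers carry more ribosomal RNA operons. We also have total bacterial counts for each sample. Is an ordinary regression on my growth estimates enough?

Check those estimates first, because an antiseptic can move total load a long way. Divide every count by the mean of all counts and calculate the variance. A result well under 1 is reassuring. At about 1 or more, keep the relative growth rates out of your operon analysis.

Assuming yours is a log-ratio Lotka-Volterra model, it holds load fixed. Although load enters only through the interactions, growth is what can become entirely uncorrelated with an absolute fit. Interactions generally stay fairly similar, and your rinse coefficients should be the most stable. Composition can still be forecast well, so your predictions don't settle this.

To check, multiply smoothed proportions by scaled counts, then regress daily log-abundance changes on preceding abundances and rinsing. Fit both models with ridge, tuning a penalty per parameter class on left-out volunteers. Subtract the reference species' absolute coefficients and correlate class by class. If growth disagrees, use the absolute estimates cautiously or measure growth independently.

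The cutoff has only modest backing, from mouse guts, which makes your own comparison worthwhile.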